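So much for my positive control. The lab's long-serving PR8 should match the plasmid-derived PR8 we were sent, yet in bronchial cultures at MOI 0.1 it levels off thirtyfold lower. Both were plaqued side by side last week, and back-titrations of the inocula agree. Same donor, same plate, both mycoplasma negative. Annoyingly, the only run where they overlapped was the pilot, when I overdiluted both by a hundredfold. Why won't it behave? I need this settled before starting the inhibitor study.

Your old PR8 has most likely accumulated defective interfering particles through repeated passage. The pilot is the clue: at MOI 0.001, few cells initially receive both a defective particle and an infectious one, so interference fades. Plaque assays are similarly dilute, which is why matching titers and back-titrations would miss it.

To settle it, run both stocks at MOI 0.001, 0.01 and 0.1 in triplicate on the same donor, dropping 0.01 if inserts are scarce. Make 0.001 the primary comparison, since some stocks still interfere at 0.01. If it fails to infect every insert, raise it about threefold for both. A deficit only at higher doses points to interference. Meanwhile, compare their HA titers or M segment copies per PFU, expecting a higher ratio in the old stock. RT-PCR across the full PB2, PB1 and PA segments should reveal short deletion products. Add a mixed infection at 0.1 too, since suppression of the plasmid-derived virus by the old stock would demonstrate interference.

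For the inhibitor study, I would use the plasmid-derived PR8, sequence verified and in single-use aliquots. Defective particles can also boost interferon induction and distort apparent drug potency, so simply lowering the old stock's dose is a poor fix. If you need that lineage, return to an early vial or plaque purify it, then amplify once at an MOI of about 0.001 and harvest before extensive cell death. Retest the new stock at 0.001 and 0.1.

If the gap survives both dilution and cleanup, sequence the two stocks. PR8 lineages do differ between labs, and your overlap rests on one pilot.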